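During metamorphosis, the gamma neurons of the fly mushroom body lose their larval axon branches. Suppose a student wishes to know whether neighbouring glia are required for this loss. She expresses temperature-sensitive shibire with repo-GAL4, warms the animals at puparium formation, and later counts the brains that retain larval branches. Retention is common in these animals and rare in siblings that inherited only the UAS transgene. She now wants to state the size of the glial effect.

She first needs animals carrying only the driver. Even without shibire, repo-GAL4 can leave half or more of pupal neuromuscular junctions undismantled at 29°C, a defect that UAS-only siblings cannot reveal. Evidence is limited, so the baseline for brain axons must be measured directly. Cross the driver to the background strain in the first round, and warm and score the offspring alongside both other genotypes. The effect is experimental retention minus retention in the higher control. A high driver baseline may explain most of the phenotype and calls for backcrossing or another driver.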